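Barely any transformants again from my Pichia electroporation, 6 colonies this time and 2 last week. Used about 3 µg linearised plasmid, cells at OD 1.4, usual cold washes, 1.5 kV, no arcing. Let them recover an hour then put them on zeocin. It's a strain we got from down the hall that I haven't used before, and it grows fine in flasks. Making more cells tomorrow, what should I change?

My first change would be to pretreat the cells with lithium acetate and DTT, which often improves Pichia transformation greatly and helps with reluctant strains. Resuspend about 8 × 10^8 cells in 8 ml of 100 mM lithium acetate, 10 mM DTT, 0.6 M sorbitol and 10 mM Tris pH 7.5 for 30 minutes at room temperature. Wash three times in ice-cold 1 M sorbitol, resuspend at about 10^10 cells/ml and use them fresh.

Pulse 80 µl in a 2 mm cuvette at 1.5 kV, expecting about 5 ms, and immediately add cold sorbitol. Extend recovery to two or three hours at 30 °C in equal parts YPD and 1 M sorbitol, since an hour is marginal for zeocin resistance. Plate everything on YPDS with 100 µg/ml zeocin, as higher doses cost colonies, and allow four days in the dark.

Check the DNA on a gel tonight, confirm that the cut lies within the targeting region, and elute it in water. Ask the neighbours for the genotype too, since a deleted target locus would hamper integration.

If possible, run X-33 or GS115 alongside and include a proven plasmid. Failure only in the borrowed strain implicates the host, while failure only with your plasmid implicates the DNA. Meanwhile, restreak and PCR your eight colonies, because one correct clone may be enough.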